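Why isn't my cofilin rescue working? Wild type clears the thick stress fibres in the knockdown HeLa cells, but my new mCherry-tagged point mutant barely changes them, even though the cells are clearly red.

Most likely the mutation or the tag has inactivated your cofilin, since red fluorescence only shows that mCherry has folded. If the mutant is S3D or S3E, poor rescue is expected because both bind actin weakly. Otherwise, I would consider these causes in order.

1. The tag may interfere, unless your working wild type is the identical fusion. Cofilin binds actin partly through its N terminus, so put mCherry at the C terminus with a flexible linker, or use untagged cofilin with IRES-mCherry.
2. The mutant may really be defective. Check phospho-Ser3 by blot and try adding S3A. Restored rescue points to excess inhibitory phosphorylation, while continued failure suggests impaired folding, binding or severing.
3. There may be too little intact protein. Sequence the plasmid, confirming that it carries the knockdown-resistant changes, and blot for the fusion at about 46 kDa. A strong band near 27 kDa suggests free mCherry and calls for a different linker or the IRES vector.

The quickest test is to compare wild type and mutant in the same mCherry vector, alongside mCherry alone. Stain with phalloidin after 24 to 48 hours, score about 50 cells of matched brightness per condition, and blot parallel wells. If both fusions fail, blame the tag. If only the mutant fails at equal expression, you probably have a real result, which actin cosedimentation and severing assays can explain.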